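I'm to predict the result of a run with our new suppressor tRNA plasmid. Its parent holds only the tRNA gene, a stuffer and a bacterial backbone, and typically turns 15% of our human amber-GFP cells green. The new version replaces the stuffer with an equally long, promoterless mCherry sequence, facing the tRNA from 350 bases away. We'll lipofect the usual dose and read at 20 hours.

A marker next to a Pol III gene makes me pause, because expression of one unit can hold back another on the same DNA, possibly by altering its position in the nucleus. With a strong Pol II cassette in either tandem or convergent orientation, suppressor-positive cells can fall below 2%, although those that remain are about as bright as ever.

But that loss depends on the cassette being active, and a coding sequence alone doesn't supply the activity. This mCherry has no promoter, and the backbone has no other Pol II cassette. The length is unchanged too, so our usual mass delivers the usual number of copies.

I'll predict roughly 15% green cells and essentially no red ones, and seed, transfect and acquire just as we do for the parent.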